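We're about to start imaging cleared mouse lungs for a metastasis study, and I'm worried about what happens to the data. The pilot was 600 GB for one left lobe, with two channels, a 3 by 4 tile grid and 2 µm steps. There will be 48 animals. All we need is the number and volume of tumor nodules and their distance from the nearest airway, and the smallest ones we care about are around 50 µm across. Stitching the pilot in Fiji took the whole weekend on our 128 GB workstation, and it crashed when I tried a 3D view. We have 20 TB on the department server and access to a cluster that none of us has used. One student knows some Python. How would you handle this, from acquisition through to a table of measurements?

Acquire much less data. Voxels of 5 to 6 µm give you eight to ten across your smallest nodule, so use lower magnification, fewer tiles and 5 µm steps. Expect tens of gigabytes per lobe, which fits your server. First downsample the pilot and confirm that small nodules remain measurable.

Stitch in BigStitcher, save as multiresolution N5 or OME-Zarr, and browse in BigDataViewer or napari. Segment nodules with Labkit or ilastik, and airways from autofluorescence, checking that vessels aren't included. Your student can then use SciPy's distance transform, with the correct voxel spacing, and scikit-image to export each nodule's volume and minimum airway distance.

Validate against blinded hand counts in two or three animals, then fix the settings. The workstation should cope if you process in chunks, so the cluster is optional. Back up the raw data separately.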